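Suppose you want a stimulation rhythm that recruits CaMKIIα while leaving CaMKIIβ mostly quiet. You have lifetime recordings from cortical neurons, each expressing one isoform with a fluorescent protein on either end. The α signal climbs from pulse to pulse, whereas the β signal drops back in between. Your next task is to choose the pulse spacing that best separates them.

Before choosing, ask whether those subunits have neighbours. That climb depends on subunits phosphorylating each other, and identical tags can spare one isoform's assembly while disturbing another's. You could be tuning your rhythm to a damaged reporter. Lysate evidence suggests this risk for β, though it remains unproven in neurons.

So pass each sensor through a size-exclusion column with fluorescence detection, and compare it with the same isoform carrying one tag. Uncleaved protein emerging late means smaller species. If you see that, reposition the tags, verify assembly and record again. Choose your spacing from those new traces.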